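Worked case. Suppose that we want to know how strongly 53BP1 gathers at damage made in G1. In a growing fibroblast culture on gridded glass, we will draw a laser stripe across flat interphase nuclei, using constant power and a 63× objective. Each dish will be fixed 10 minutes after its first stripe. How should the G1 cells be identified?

The damage comes first and the classification afterwards, an order that can credit one stage with events from the previous one. When cycling cells are fixed hours after irradiation, for example, RAD51 foci in G1 probably include damage brought through division from G2 or mitosis.

Such carry-over needs time for a division to finish. Here every target starts in interphase, and no fibroblast can get from there through mitosis in 10 minutes. Striped cells found in G1 were thus damaged in G1, and standard markers suffice. Give a brief EdU pulse to exclude S phase, stain for CENP-F and DNA, and measure stripe intensity in 2N nuclei lacking both markers.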